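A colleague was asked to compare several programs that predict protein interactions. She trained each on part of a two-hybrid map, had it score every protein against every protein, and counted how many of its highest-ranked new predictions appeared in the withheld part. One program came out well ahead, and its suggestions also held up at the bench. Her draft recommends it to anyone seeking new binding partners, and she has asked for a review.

Accepting this ranking could give credit for partner discovery to a program that mostly recognizes homodimers. Scoring everything against everything includes each protein paired with itself, and those pairs can be positive tens of times as often as the rest. Bench confirmation offers no protection, because the homodimers are real.

She should first count the self-pairs in each program's top list, withheld hits and confirmations. If all the lists contain few, her precision figures will barely move.

Otherwise, she should delete self-pairs from both the candidates and the withheld positives, keep training pairs out, and refill each list to its original length. Precision and the area under the precision-recall curve then need recomputing, with a degree-product ranking as a check on hub bias. Self-pairs deserve their own comparison, against random selection and ranking by training degree.

The bench results should be divided the same way, with counts and confidence intervals. Her recommendation stands only if the lead persists among pairs of different proteins. If it vanishes, she should describe the program as a homodimer predictor.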